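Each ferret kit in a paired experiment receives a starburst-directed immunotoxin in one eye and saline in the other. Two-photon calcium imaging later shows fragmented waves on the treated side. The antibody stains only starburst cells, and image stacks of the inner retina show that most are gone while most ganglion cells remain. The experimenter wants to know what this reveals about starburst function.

The difference between eyes reflects everything the conjugate damaged. Killing depends on uptake and vulnerability in life, which fixed staining cannot report. Horizontal cells, lying beyond these stacks, could therefore be as depleted as the target, even beside normal-looking photoreceptors.

It follows that counts must span every layer. Stain eccentricity-matched vertical sections for ChAT, calretinin and Brn3a, and compute 1 − (treated density / control density) for each class. Collateral loss varies by preparation, so measure yours. If calbindin confirms horizontal cell depletion, attribute the fragmented waves to the treatment and leave the starburst contribution open.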